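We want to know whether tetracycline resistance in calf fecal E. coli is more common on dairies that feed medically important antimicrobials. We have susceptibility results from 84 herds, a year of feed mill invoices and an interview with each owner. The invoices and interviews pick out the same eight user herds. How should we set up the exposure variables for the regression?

Exposure has to be derived from the way each purchase leaves a record. Let M be the herds supplied by mills, and V those supplied only by veterinarians. With these two routes, the number obtaining drugs is M + V.

Invoices record M. Interviews record aM + bV, where a and b are the fractions reported. A premix bought for a short outbreak may be forgotten or not regarded as medicated feed, so b can approach zero while a approaches one. Both sources then return M, however large V is. Your eight herds are therefore a minimum, and users among the other 76 could blur the association.

Veterinary records reveal V, which leads to these steps.

1. Collect sales and prescriptions from every practice serving all 84 herds, including handwritten and older, still valid prescriptions. Ask owners about outbreak products mixed into feed or milk.
2. Link each prescription to a mill delivery or clinic sale. Only those with neither are unfilled, and they go on a separate list.
3. Link deliveries back to prescriptions, since some lack one. Code a herd as a user if any source shows purchase or use.
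4. Compute grams as feed kg × mg/kg ÷ 1000. Missing feed mass is animals × days × daily intake, assuming 2% of body weight for dry matter, 2 kg for calf feed or 15 g/kg of body weight for milk replacer powder.
5. Confirm that days mean treatment rather than prescription validity, and whether animals are those present or raised yearly. Get missing numbers from owners, prorate to the study year and divide by cow-years.
6. Compare sources with Lin's concordance and Bland–Altman plots, separately for medically important drugs because ionophores dominate totals.

V may be about as large as M, but the evidence is thin, so measure it in your herds. It vanishes where mills are the sole suppliers. Fit the regression with the reconciled variables, remembering that purchase does not prove administration.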